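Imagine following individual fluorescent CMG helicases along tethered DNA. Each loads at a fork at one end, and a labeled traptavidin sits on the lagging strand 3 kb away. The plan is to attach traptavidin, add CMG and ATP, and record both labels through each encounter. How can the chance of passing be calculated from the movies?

With N molecules, loading probability L, arrival probability A and passing probability P, expect NLA arrivals and NLAP passages. Dividing passages by arrivals gives P, because loading cancels.

A bulk endpoint keeps L in the product. That matters on short forks, where a pre-bound lagging-strand roadblock can halve CMG unwinding by interfering at loading. Here, the roadblock lies 3 kb from the loading site, and you watch each helicase reach it. Attach traptavidin first as planned, and report passages divided by arrivals at visibly occupied sites.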